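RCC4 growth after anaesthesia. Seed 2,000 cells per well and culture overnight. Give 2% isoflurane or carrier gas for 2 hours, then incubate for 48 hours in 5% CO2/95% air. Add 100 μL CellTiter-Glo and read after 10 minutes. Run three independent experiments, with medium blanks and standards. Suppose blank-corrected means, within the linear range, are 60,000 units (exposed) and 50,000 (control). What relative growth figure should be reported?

Let's start with whether isoflurane could still be around to disturb the luciferase. At 2% in the gas, we dissolve roughly 0.5 mM in the medium, so carry-over would matter if we read straight away. But it escapes from a few millimetres of liquid over minutes to tens of minutes, and we wait 48 hours. Even a generous two-hour half-life gives us 24 halvings, leaving far too little to shift the signal by a fifth.

Next we ask whether anything runs out. With a doubling time of roughly 24 to 36 hours, our 2,000 cells become about 6,000 to 15,000. That should generally leave room and nutrients in a 96-well plate, and we know that both readings are in the linear range.

Finally, we are measuring ATP, so could each exposed cell simply hold 20% more? ATP turns over within minutes, so an acute metabolic disturbance should be long gone. A lasting change in cell size or ATP content is possible, but nothing here points to one.

We therefore divide 60,000 by 50,000 and report relative growth of 1.2, or 120% of the carrier-gas control. That is a 20% increase in viable cell signal, measured by ATP at 48 hours.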